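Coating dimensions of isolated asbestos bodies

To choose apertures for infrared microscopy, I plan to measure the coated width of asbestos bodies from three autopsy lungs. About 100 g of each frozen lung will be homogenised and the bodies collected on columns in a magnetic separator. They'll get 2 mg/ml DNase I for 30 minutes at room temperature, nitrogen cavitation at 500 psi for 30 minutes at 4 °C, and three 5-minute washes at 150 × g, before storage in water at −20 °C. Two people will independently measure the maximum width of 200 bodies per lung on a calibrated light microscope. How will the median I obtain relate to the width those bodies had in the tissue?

Let's first ask what could remove the coating. It is a compact deposit of iron mineral and protein, tough enough to survive routine isolation with bleach. DNase removes adhering DNA, and cavitation at 500 psi ruptures cells but has little purchase on a dense solid. Homogenisation and freezing may snap long bodies between their beads, but that mainly changes length. To shift the median width appreciably, we would need to strip many bodies or routinely lose their widest beads, which is unlikely. Keeping them wet also avoids drying shrinkage.

Next we ask whether we are selecting thicker bodies. The magnet favours iron-rich ones and could miss barely coated fibres, but typical bodies carry abundant iron. Dense particles a few micrometres wide should also settle several centimetres well within five minutes at 150 × g. We would have to lose a substantial share of the population to move the median much, so any upward bias is probably small.

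We should therefore expect the median to be close to the width in tissue, probably a few micrometres, with optical uncertainty of roughly a few tenths of a micrometre. That is adequate for choosing infrared apertures, where diffraction will be the greater limitation.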